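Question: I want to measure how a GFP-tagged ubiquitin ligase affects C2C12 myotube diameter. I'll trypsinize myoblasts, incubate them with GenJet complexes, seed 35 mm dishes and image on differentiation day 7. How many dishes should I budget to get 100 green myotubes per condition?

Best answer: Your count depends on cells behaving normally after being physically disturbed, and handling is itself a stimulus. Merely sealing a recording pipette onto a cultured neuron makes some neighbours more excitable for minutes. Your disturbance is detachment with concentrated polymer, which leaves few, small, dim myotubes, probably through stress. You would run short, and stunted controls could hide any thinning caused by the ligase.

Drop the suspension method before budgeting, since adding cells doesn't rescue it. Transfect attached myoblasts at roughly 95% confluence under just 200 µL serum-free DMEM, adding 2 µg DNA and 8 µL GenJet complexed in another 200 µL. Allow 20 minutes at 37°C, add 2 mL growth medium, and start differentiation 3.5 hours afterwards. Count green myotubes in a pilot done this way, and set your dish number from that.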